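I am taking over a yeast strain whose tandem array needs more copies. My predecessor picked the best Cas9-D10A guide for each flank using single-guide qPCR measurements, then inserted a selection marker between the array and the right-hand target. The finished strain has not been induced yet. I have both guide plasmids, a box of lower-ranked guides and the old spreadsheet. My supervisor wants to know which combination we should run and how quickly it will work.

I cannot get that speed by adding the spreadsheet rates. Two strong flanking nicks may disappoint or fail, and what I want is one strong nick with a milder partner. I also no longer know whether the right guide is strong, because the marker has moved its target.

So I will first measure the guides singly in this exact strain. If the right guide has faded, even almost to nothing, I will keep it, as it may still amplify the left guide's effect considerably. If both remain strong, I will look in the box for a replacement with around a third to half of the left guide's rate, plus a weak alternative.

Then I will run the pairs, singles and no-guide control through three days of induction, with three cultures apiece. I will divide the qPCR copy increase by the total doublings, obtained by summing log2(final density / initial density) across passages. The highest absolute rate wins. Since support for unequal nicks is still slim, I will include the original pair whichever way it ranks.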